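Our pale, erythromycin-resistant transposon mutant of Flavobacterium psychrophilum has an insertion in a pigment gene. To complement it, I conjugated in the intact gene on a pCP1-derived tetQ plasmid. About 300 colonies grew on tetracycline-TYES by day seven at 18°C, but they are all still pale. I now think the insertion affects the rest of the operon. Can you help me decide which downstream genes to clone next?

Postpone the downstream cloning, because those colonies may never have received your gene. Week-old tetracycline-TYES plates can carry hundreds of unchanged recipients, which would naturally stay pale.

Keep your insert and swap the tetQ coding region for the gentamicin marker aac(6′)-aph(2″), which is usable in erythromycin-resistant mutants. Mate again, selecting at 10 µg/mL, and include a matched cross using a donor without plasmid. Take colonies at days 3–5, provided that cross shows none, then restreak and recover the plasmid. Consider downstream genes only if verified carriers remain pale.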